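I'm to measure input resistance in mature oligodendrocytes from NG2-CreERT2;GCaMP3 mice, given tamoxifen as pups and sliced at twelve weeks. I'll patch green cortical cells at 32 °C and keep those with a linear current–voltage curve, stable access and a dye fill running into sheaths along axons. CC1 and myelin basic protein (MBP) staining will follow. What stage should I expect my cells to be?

Lingering tamoxifen is the obvious worry, but nearly three months is ample for it to clear.

I am, though, naming a stage from a short checklist. That goes wrong whenever another stage can tick every box and be counted too. In these mice, premyelinating cells are already linear and CC1-positive, and GCaMP3 dims with maturity, so a green, linear cell is usually still differentiating.

Could such a cell pass my checklist? No, because I also require a fill continuous with sheaths, and it has none. Dim fluorescence may make qualifying cells scarce, but it can't change their identity. I expect myelinating oligodendrocytes with MBP-positive sheaths, and I'll record and stain them as planned.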